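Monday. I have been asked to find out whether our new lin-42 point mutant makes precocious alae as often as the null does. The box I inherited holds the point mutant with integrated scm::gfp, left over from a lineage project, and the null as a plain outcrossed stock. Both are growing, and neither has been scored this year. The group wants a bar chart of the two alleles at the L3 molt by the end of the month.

The usual course would be to score the stocks as they are, but that confounds allele with reporter. In a lin-42 null, scm::gfp takes early alae from essentially universal to rare. If it acts similarly on the point mutant, I could call a strong allele weak. I don't know that it does, since the evidence is limited to one null, so I have to test it.

First I will cross the array out of the point mutant. Then I will raise three strains together: the null, the unmarked point mutant and the marked one. Eggs go sparsely onto food to avoid suppression by starvation. For 100 scorable nulls I need well over 400 eggs, given the early arrest.

After checking my staging against observed molts, I will score absent, partial and complete alae by DIC, since the alleles could differ mainly in completeness. Fisher's exact tests on any alae and complete alae will compare the two point mutant lines, and then the two unmarked alleles. Only the unmarked pair belongs in the chart.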